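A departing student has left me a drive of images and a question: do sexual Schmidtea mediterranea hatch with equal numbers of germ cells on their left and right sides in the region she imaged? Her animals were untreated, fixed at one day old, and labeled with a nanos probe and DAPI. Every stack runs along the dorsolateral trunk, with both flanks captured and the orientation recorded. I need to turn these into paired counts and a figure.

Count each nanos-ringed nucleus once, using the same criteria and depth range on both flanks. Consistency between sides matters most here, so I will hide the side labels from myself and step through the sections, following nuclei between planes to avoid duplicates.

Can I trust a single marker at this age? I could not if I were scoring the future ovaries, ventrally beside the brain. Most nanos-positive cells there have no piwi-1 and are probably somatic, which is why that region calls for double labeling. But her stacks cover the dorsolateral trunk, where testes develop and virtually all nanos-positive cells carry piwi-1 as well. The existing stain answers the question, and the counts need no scaling.

After restoring the labels, I will subtract right from left for each hatchling and report the mean difference with its confidence interval. Plotting one side against the other, with a line of equality, will also reveal lopsided individuals that an average could hide. The legend will identify these as male germ cells.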